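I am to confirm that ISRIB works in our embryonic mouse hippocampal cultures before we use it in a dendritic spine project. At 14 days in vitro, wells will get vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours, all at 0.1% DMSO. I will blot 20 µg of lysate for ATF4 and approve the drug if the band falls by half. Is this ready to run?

Solvent toxicity is the usual objection, but DMSO is low and equal in every well, so it won't explain a difference.

What gives me pause is that one downstream marker will speak for everything the drug does. A pathway has several outputs, and those that move together in one kind of cell can part company in another. A test built on one of them can then reject a compound that is acting on the rest.

My marker is ATF4, my expectation comes from cell lines, and the output I am ignoring is protein synthesis. If these separate, I will drop a working drug from the project.

They can separate in rat cortical neurons. At these doses, ISRIB can partly restore translation while leaving ATF4 nearly intact, although it blocks ATF4 in HEK293 cells. Nobody knows why, and results differ between labs, so for mouse hippocampus this is a suspicion that I need to test.

I'll add thapsigargin plus 2 µM GSK2606414, a PERK inhibitor, to see whether ATF4 can be suppressed in our cultures, and treat HEK293 cells alongside to verify the ISRIB stock. After five hours of treatment, sister coverslips will get 50 µM homopropargylglycine for 30 minutes in methionine-free medium, with a cycloheximide control. I'll detect the label by click chemistry and measure it neuron by neuron. The approval rule changes too: if neuronal translation partly recovers, I'll count ISRIB as active even with a full ATF4 band.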